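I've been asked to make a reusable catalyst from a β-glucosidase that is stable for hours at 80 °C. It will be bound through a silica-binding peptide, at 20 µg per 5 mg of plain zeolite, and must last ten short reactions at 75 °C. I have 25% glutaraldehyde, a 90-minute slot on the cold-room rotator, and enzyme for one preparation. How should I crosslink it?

Thermal unfolding is what people usually fear, but these reactions are within the enzyme's tolerance.

What stands out is that a reversible attachment must survive ten changes of liquid. Things that stay put during preparation can come away in use, and the measurement then describes something else. Even gentle flow detaches some membrane bulges from antibiotic-treated bacteria, probably contributing to their longer apparent lifetimes.

Here the peptide is the tether. Zeolite has no amines, so glutaraldehyde must secure the enzyme by joining proteins into a network, which probably forms slowly in the cold. A cautious dose could let good enzyme leave with the product, and I'd blame inactivation.

Too little crosslinking is the larger risk under these conditions. After elution, 0.5% leaves about half the bound activity that 10% does, so my one preparation gets 10%. I'll resuspend the pellet in 40 µL of stock plus 60 µL of pH 6 phosphate, rotate for 90 minutes at 4 °C, and wash three times. Then I'll give an aliquot three five-minute rounds of 1 M betaine. Its eluates should be inactive, unlike those from a little material saved before crosslinking.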